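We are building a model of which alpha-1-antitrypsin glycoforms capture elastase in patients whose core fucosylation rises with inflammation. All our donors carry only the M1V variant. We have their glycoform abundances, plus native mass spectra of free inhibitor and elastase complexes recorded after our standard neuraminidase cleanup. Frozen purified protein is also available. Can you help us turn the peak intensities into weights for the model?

Measure the weights on untreated protein first, because circulating inhibitor is sialylated. Neuraminidase leaves core fucose attached but abolishes its advantage in M1V, apparently by removing the tips through which it acts. Your present spectra would therefore make the model miss the fucose effect.

Assay untreated and digested aliquots at the same substoichiometric elastase dose, in at least three independent experiments. Calculate R = complex/free intensity for matching glycoforms, and use the untreated F = R(monofucosylated)/R(non-fucosylated) as the relative weight. This weight is specific to the variant and assay conditions, and is not an equilibrium constant.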